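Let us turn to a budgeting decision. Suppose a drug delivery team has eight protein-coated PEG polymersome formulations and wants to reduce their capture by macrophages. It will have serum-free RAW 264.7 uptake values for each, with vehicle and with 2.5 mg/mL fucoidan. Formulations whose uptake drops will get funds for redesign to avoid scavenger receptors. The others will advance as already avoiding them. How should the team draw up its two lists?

The expensive mistake would be on the second list. A formulation gets there merely by failing to show a drop, yet under these conditions fucoidan increases uptake of bare PEG-b-PPS polymersomes. We don't know why. A boost of that kind might conceal blockade of a coated particle. That remains a possibility only, but the team could be advancing the very thing it hopes to avoid.

Before allocating money, test every formulation bare and coated, side by side, with vehicle and the same fucoidan dose. Use washed cells without serum, subtract cell-only background, and check viability and surface SR-A1. This also shows whether the team's own polymer and fucoidan produce the rise.

Where bare uptake rises and coated uptake falls, the coat is a reasonable redesign target. Where both fall, the coat alone cannot be blamed. Where bare uptake is steady, read the coated comparison as usual. Where bare uptake rises and coated uptake holds or rises, start a third list marked unresolved, and advance none of those as receptor-avoiding.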